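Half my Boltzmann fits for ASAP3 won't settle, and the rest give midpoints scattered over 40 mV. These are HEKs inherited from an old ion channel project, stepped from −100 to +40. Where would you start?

I would start with the voltage range. ASAP3's midpoint is around −90 mV, so stepping from −100 to +40 samples little more than half the curve. Without the bright plateau at negative voltages, amplitude, slope and midpoint trade off against each other, which would explain both the failed fits and the scatter.

You can test this on your existing data. Normalise each cell to its fluorescence at the same holding potential and overlay the curves. If they look alike despite different fitted midpoints, the fit is underconstrained. Next time, hold at −70 mV and step from about −180 to +60 mV in 20 mV increments. Keep steps to around 100 ms, average three to five repeats and leave the most negative ones until last, as they strain the seal.

If the curves really differ, check these next:

- The cells may not be reaching the command voltage. An inherited line could still express a channel, and 2 nA through 10 MΩ of uncompensated series resistance costs 20 mV. Look at your recorded currents, since ordinary HEKs usually pass no more than a few hundred picoamps over your range. If you see nanoamps, look up the line's history and switch to fresh parental cells. Either way, patch isolated cells, keep series resistance below about 10 MΩ and compensate by 70 to 80%. Strong inward rectification would suggest Kir2.1, which can also shrink ASAP3's response and shift its midpoint positive by affecting the sensor itself, so change cells even if the clamp is good.
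- The fluorescence may be drifting. Bleaching during an ascending series distorts the curve, so use the baseline just before each step and check that reversing the order gives the same result.
- The signal may be too diluted. Intracellular sensor and background shrink the response and make fits noisier, so subtract background and measure only the membrane.

If the cells won't tolerate the wider range, fit them together with a shared slope and treat the midpoints as approximate. If you only need a calibration between −100 and +40 mV, an empirical curve through your current data will do.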